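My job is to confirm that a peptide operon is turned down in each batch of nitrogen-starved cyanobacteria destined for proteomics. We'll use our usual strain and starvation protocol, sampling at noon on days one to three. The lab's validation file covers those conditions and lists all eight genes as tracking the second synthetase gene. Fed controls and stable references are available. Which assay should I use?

One amplicon would be cheapest, though it makes one gene answer for eight. That goes wrong when neighbors respond differently, perhaps because their RNA is made or degraded unevenly. A falling synthetase could then conceal a rising transporter, and I'd wrongly call the whole operon repressed.

But that requires a marker that fails to follow its neighbors. Ours is already shown to follow them in this strain, under this treatment, on these days, which is exactly when a single marker is adequate.

I'll run the second synthetase gene and the references on starved and fed samples, calculate the fold change as usual, and use it as the operon's readout.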